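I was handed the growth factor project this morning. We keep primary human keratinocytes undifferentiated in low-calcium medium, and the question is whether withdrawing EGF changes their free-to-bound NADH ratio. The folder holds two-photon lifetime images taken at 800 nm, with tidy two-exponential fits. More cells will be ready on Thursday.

Tidy fits cannot tell me what is glowing. Even undifferentiated, these cells are packed with keratin, whose blue, roughly 1.5 ns emission would be counted as bound NADH. It overlaps mitochondria, so I cannot mask it away. Interference climbs steeply from about 780 nm, so on Thursday I will reacquire at 740 nm. I will also sweep 725–810 nm alongside fibroblasts, suspecting keratin if only my keratinocytes climb toward 1.5 ns. Then I need a keratin blot with and without EGF, and ideally a knockdown. Some keratin signal will remain, so I will label my ratios apparent.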